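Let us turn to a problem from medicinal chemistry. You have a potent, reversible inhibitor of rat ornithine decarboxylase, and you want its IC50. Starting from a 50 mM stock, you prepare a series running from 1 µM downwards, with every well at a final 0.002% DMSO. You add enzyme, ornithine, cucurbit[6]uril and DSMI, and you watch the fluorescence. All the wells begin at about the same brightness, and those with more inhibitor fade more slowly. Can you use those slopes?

Yes, you can, and I want you to see why. With this reporter, it is always worth asking how much DMSO reaches the well, because DMSO can take the dye's place inside cucurbit[6]uril. At around 0.056%, expect to lose half your light. At half a percent, so little remains that working and blocked enzyme look much alike, however carefully you match the vehicle.

Now look at our number. We have 0.002%, below the roughly 0.005% up to which the loss is negligible. That boundary has not been widely tested, but an enzyme-free vehicle well beside a buffer well lets you see whether it holds in your hands. We have no reason to remake the stock or give up continuous recording.

So do the ordinary thing. Check, as for any new compound, that it leaves the reporter alone when enzyme is absent. Take each initial downward slope, correct for blank drift and divide by the vehicle slope. Plot that fraction against the logarithm of concentration and fit the curve. The concentration that halves the rate is your IC50.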